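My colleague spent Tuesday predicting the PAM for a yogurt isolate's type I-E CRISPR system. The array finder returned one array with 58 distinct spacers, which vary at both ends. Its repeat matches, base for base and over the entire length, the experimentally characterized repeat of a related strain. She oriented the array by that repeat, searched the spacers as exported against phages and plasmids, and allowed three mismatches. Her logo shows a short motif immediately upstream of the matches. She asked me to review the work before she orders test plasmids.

She was right to use the spacers as exported. Boundaries become a concern when an array has so few intact repeats that the software shortens the consensus and leaves repeat bases on every spacer. The spacers then share a terminal block, which inflates mismatch counts and can conceal the PAM. Her array is long, its repeat matches a characterized one from end to end, and the spacer ends vary. There is nothing to give back to the repeat, and trimming would only remove real spacer bases and displace the flanks.

The ordinary workflow applies, and she can finish it in this order.

1. Keep the present boundaries and orientation. The characterized repeat is a sound guide to direction, and with a single array there are no gaps between arrays to inspect.

2. Keep the phage and plasmid search, discarding any hits within CRISPR arrays, whose flanks would be repeats.

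3. Extend each local alignment across the entire spacer, then apply the three-mismatch limit. A partial alignment can otherwise make a poor match look good.

4. Collect about ten bases on either side of each retained match, reading the strand that has the same sequence as the spacer.

5. Collapse redundant targets so that one heavily sequenced phage group does not dominate, and draw a separate logo for each side.

6. Count the independent spacers behind the motif, making sure that there are several. It already lies directly against the 5′ end of the protospacer, as a type I PAM should.

If the motif holds through this routine bookkeeping, she should report it as the predicted PAM and order the plasmids. An interference assay comparing the same protospacer beside the candidate motif and beside an altered one, with a no-target control, will show whether the system uses it.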